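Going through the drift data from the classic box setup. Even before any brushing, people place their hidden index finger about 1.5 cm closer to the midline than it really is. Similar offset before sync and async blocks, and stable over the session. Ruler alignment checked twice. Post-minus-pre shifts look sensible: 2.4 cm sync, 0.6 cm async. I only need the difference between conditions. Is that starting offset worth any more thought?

No, it's a normal finding. People tend to place a hidden hand closer to the midline than it is, and 1.5 cm is unremarkable. Because the offset is stable and similar before both conditions, it cancels in your subtraction, leaving a 1.8 cm effect of synchrony.

Report the baseline in a sentence, and go ahead with the paired comparison of shifts, giving its confidence interval.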